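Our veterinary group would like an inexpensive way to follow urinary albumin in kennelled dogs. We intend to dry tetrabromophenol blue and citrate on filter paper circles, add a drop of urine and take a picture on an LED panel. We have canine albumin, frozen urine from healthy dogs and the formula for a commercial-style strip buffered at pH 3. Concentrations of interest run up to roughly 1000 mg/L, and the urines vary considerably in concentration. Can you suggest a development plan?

You have two things to balance: enough sensitivity to albumin, and enough buffering to withstand the urine. Simply adopting the strip formula skips that choice. Although its low pH holds the blank yellow, dye dried on filter paper can give double or triple the slope at pH 4.

Begin by finding the sensitive condition. Dry 250 mM citrate at pH 4 onto the circles, then apply 5–10 mM dye and dry again. Keeping the applications apart works better than combining them. Prepare pH 3 and pH 5 circles too, and test all three that day with triplicate canine albumin standards in saline. Record the red channel 15 minutes after each drop.

For each curve, note the slope and the span that is straight. Calculate the detection limit by multiplying the standard deviation of the intercept by 3.3 and dividing by the slope's magnitude. Keep a greenish blank in contention if those figures are good.

Now repeat the standards in pooled low-protein dog urine. Urine carries its own buffers, which can shift the spot's pH and produce colour that you would mistake for albumin. Expect that 250 mM at pH 4 may be insufficient. Compare it with 500 mM at pH 4 and with 250 mM at pH 3, looking for a urine slope close to the saline slope. The more acidic paper could legitimately win here.

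Use no more citrate than the urine requires, as heavy buffering can cost about half the sensitivity. After a substantial change in strength, test the neighbouring pH values again.

Finish by spiking individual urines, including the most concentrated and most alkaline. Recovery is the measured increase divided by the added concentration. Check unspiked samples against a laboratory method as well.

These suggestions derive from limited experience with bovine albumin and artificial urine, so your canine checks are essential.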